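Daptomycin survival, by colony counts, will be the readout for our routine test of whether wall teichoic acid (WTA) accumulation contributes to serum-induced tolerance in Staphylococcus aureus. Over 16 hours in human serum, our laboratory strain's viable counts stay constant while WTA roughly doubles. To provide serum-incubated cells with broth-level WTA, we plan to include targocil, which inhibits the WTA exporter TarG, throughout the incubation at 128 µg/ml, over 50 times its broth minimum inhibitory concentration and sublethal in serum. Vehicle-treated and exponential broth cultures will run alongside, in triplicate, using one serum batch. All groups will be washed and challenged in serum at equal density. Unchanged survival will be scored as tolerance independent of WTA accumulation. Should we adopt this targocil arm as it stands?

Your comparison needs the targocil and vehicle cells to differ in wall WTA and in little else that affects daptomycin. Constant viable counts make growth inhibition an unlikely confounder, washing limits drug carryover, and challenging at equal density in one serum batch equalises daptomycin exposure.

It is less clear that the treated cells will have broth-level WTA. Fifty times the MIC sounds ample, but that MIC was measured in broth, and targocil is hydrophobic enough for serum binding to be a real risk. If 99% were bound, about 1.3 µg/ml would remain free, which could be below the MIC. Being sublethal in serum does not settle this, since non-growing cells could survive either a complete block or none. Unchanged survival might simply mean that WTA doubled anyway.

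Measuring WTA would resolve that, so suppose the block works. TarG exports polymer that has already been built on undecaprenyl phosphate, and your cells are evidently still making WTA despite not multiplying. Blocking export should therefore trap polymer inside, tying up the carrier that peptidoglycan synthesis also needs. That could reduce any protective peptidoglycan accumulation and alter the lipid-linked precursors that daptomycin targets. An export block can also induce wall stress responses and suppress autolysis, which could favour survival. Washing would not promptly undo these changes, and neither vehicle nor broth cells would share them. Lower survival could thus be wrongly credited to WTA, while unchanged survival could conceal opposing effects.

Inhibiting TarO, the first step of the pathway, avoids trapping the carrier, although it too would have to work in serum.

I would not adopt the targocil arm as it stands. Replace it with a TarO inhibitor such as tarocin A1, keeping your other groups and challenge conditions. Before making this routine, measure wall WTA per cell after 16 hours to establish a sublethal dose that holds it near broth level, and confirm in the same samples that peptidoglycan content matches the vehicle group. Only then score unchanged survival as tolerance independent of WTA accumulation.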